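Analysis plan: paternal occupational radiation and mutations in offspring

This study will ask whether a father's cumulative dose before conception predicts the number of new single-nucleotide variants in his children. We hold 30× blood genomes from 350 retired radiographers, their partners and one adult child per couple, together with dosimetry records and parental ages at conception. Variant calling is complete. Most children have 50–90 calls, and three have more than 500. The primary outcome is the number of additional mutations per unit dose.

Before fitting any dose model, we will map every high-count child's calls and test both parents for loss of heterozygosity wherever the calls cluster. An expanded blood clone with a deletion can erase a transmitted haplotype from a parent's reads, turning inherited alleles into apparent mutations that survive routine filtering. A few such families could create or obscure a dose trend.

For each cluster, an analyst blinded to dose will compare parental heterozygous-to-homozygous ratios with the cohort's, record relative depth and seek traces of the alternate alleles at accepted and rejected sites. Depleted heterozygosity and trace reads in the same parent will classify the cluster as artifactual, even at normal depth. Ambiguous cases will be resolved using a non-blood tissue from that parent. Count alone will not decide, because no threshold is established.

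We will report whether each affected child's total matches the age expectation after masking, and omit those trios from the primary analysis. We will then fit an identity-link negative binomial regression on both parental ages and dose. Good-quality trios with genome-wide excesses will be retained.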